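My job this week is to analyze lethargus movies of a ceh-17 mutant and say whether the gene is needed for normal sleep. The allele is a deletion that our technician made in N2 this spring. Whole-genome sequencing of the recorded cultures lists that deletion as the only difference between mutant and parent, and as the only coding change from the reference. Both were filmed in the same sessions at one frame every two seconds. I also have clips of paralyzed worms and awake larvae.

The gene name makes me think about where the strain came from. The stock-center np1 strain carries fln-2(ot611), and something in its background hides a quiescence deficit. Had I been given that stock, I would need to genotype and outcross it before trusting its totals.

This deletion was made in the very line that serves as its control, and sequencing shows no other difference and no fln-2 nonsense allele. The ordinary two-strain comparison is valid, so I will get on with it.

First, I will subtract each image from the next and mark a frame as quiescent when the change is under 1% of body size. The paralyzed clips should score as still and the awake larvae as active. If the awake animals often stop, I will look at the threshold and at whether confinement is making them sleep.

Next, I will classify quiet stretches lasting more than six seconds as sleep bouts and everything else as motion bouts. Each worm gets a quiescent fraction for every ten-minute window, calculated as quiet frames divided by all frames. It also gets a lethargus length, typical bout durations and a transition count. I will compare genotypes with confidence intervals based on the number of worms, and look outside lethargus for any general locomotor problem.

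Then I will plot each sleep bout against the motion bout just before it. The parent should rest longer after moving longer. A mixed model with animal as a random effect and an interaction between genotype and motion duration will test whether the deletion weakens that response.

I can take the outcome at face value. Reduced quiescence would support a requirement for ceh-17, and similar values with narrow intervals would be an informative negative for that measure. I will word the conclusion in terms of the gene, because it is expressed in SIA as well as ALA and these movies cannot separate their contributions.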